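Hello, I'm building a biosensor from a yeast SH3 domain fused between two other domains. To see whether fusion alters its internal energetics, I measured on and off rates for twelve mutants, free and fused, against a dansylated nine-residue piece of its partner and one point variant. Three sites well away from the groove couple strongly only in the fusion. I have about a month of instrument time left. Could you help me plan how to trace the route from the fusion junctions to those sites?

Spend the month finding out whether those sites still stand out with a longer ligand. Your numbers describe complexes that include a clipped peptide and its dye. Such couplings can disappear on extension with little change in Kd, and mutating another peptide position would not rule that out.

1. Order a version with about ten more native residues, together with the matching point variant.

2. Run both lengths against the free and fused proteins, using wild type, your three mutants and two with negligible coupling. Replicate complete cycles.

3. Take Kd = koff/kon from phases of the same conformation. Compute RT ln[(Kd of protein mutant × Kd of peptide mutant)/(Kd of wild-type pair × Kd of double mutant)], stating that negative values mean extra weakening.

4. Find fused minus free coupling at each length, with propagated errors. Don't build on gaps below about 0.2–0.3 kcal/mol.

5. Trace routes only for gaps that remain. Report any others as particular to the dansylated nine-residue complex.

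If the lengths disagree, competition with unlabeled versions of both can distinguish length from dye position. There is little precedent here, so your sensor could shift either way or not at all.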